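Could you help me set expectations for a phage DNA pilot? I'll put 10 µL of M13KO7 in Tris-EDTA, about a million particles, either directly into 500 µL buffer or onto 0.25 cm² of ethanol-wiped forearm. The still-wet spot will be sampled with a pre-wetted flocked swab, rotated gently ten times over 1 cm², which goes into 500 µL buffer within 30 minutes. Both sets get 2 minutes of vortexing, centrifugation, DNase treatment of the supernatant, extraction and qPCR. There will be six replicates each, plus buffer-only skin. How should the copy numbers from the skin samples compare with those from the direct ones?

Let's follow the million particles. Direct addition gives us at most about 2,000 per microlitre, comfortably measurable, and both arms share the downstream losses. The difference therefore comes down to survival on skin, pickup and release.

Could skin or residual ethanol damage the phage, letting DNase destroy its genome? We'd need widespread capsid disruption, but M13 is robust, wiped-on ethanol evaporates quickly, and the spot stays wet. The intact coat also protects against skin nucleases, so we should lose little this way.

Could particles stay on the skin or swab? Some will, but we're collecting a small liquid drop with a flocked swab over four times its area, then vortexing thoroughly. A tenfold drop would require 90% to stay behind, which is unlikely. Once released, free phage remains in the supernatant during an ordinary clearing spin.

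We should expect skin copy numbers close to the direct ones, probably a little lower and more variable. As a rough planning estimate, that means 50–90% recovery, or up to about one qPCR cycle later. Buffer-only skin should be negative or near background with an M13KO7-specific assay.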